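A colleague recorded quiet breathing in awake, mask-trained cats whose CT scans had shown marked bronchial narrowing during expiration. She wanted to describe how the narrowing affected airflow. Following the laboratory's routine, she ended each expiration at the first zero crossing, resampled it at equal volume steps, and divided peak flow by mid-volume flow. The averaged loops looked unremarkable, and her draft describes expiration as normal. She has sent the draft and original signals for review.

The conclusion is premature. In dogs, severely collapsing bronchi can produce a quick exhalation and an extended low-flow tail without any scooping. If cats behave similarly, equal volume steps would compress most of the expiratory time into a few points.

She should return to the original time series, check the baseline, and choose five to ten steady breaths per cat. Expiration should end at sustained inspiration, since the first zero crossing may be noise. On flow-time plots, she should measure from the post-peak drop below 25% of peak flow to that endpoint, then divide by total expiratory time, Te. She should also plot the volume awaiting exhalation, V(t), and calculate 100 × ∫V(t)dt / (tidal volume × Te). Uniform flow yields 50%, while early emptying yields less.

Any tail must recur and be distinguished from mask leakage or a resting pause. The canine evidence is limited, and its thresholds cannot be assumed to transfer. She should compare each cat's medians with those of healthy cats and with independently read imaging.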